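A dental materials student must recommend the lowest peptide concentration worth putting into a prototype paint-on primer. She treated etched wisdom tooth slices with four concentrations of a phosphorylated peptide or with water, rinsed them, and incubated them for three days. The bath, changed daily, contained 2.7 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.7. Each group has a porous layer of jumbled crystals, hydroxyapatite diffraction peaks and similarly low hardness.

Question 1. Can she choose a concentration from this flat response?

She cannot. The water control acquired the same layer, which points to the bath. At such high supersaturation, spontaneous precipitation probably overwhelms growth guided by the peptide, making effective and ineffective doses look alike. Daily changes and trace fluoride do not guarantee order. The peaks are no help either, because disordered hydroxyapatite also produces them.

Question 2. How should she obtain a meaningful dose series?

The essential change is to use a slowly depositing medium, such as artificial saliva, for about six days. She should record its composition and first leave it without enamel at 37 °C for one day, watching for sediment and tracking extinction at 405 nm. A rise suggests precipitation, even if the reading later falls. In that event she should lower calcium, phosphate or pH and test again, since even halving the concentrations may be insufficient.

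Next she should confirm in a pilot that water-treated and unmodified-peptide slices pick up little mineral. She can then run all four doses with those controls, replacing the medium daily and collecting slices around days three and six. The approach has only been supported in vitro for a few related peptides, and inhibitors in the saliva may contribute. Keeping one set in her original bath, with its own enamel-free blank, will show whether the change helps her system.

Question 3. How does she turn the new data into a recommendation?

She should inspect cross-sections for oriented crystals that extend from the underlying enamel, then use nanoindentation to calculate (treated − etched)/(sound − etched). An effective dose may restore most of the lost hardness, while controls should regain very little. She should recommend the lowest concentration that gives continuous ordered growth and meets a recovery target chosen in advance. If ordered layers appear only on primed slices but remain thin, she should allow more time before choosing.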